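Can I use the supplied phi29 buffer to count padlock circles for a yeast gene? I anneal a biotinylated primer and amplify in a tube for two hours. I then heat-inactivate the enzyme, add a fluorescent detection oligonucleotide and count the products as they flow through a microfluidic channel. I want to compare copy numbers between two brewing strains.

**Best answer:** Yes, use the supplied buffer. It causes trouble when products grow attached to streptavidin-coated glass, where they spread into faint shapes with several peaks and get missed or counted twice. That situation calls for 15% PEG 4000 during amplification. Your products grow free in a tube, so they have no slide to spread over as they form. PEG has no known benefit in solution, although the evidence there is preliminary. Run both strains as planned, alongside your normal blank and dilution standards.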